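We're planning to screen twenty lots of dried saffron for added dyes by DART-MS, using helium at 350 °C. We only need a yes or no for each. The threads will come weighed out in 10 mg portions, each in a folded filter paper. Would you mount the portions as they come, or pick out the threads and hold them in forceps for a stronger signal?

Think about what else could leave an easily broken sample when hot gas blows across it. Unrestrained fragments go where the gas goes, and once deposited they can show up in subsequent spectra. Flecks from one dyed lot could thus get an honest lot rejected.

Dried leaves held bare can scorch and shed into the inlet, so this isn't just a powder problem. I'd suspect saffron of the same.

Keep the threads in paper, which traps solids but passes desorbed compounds. Make sure that each wrapper is a 7 cm qualitative cellulose disc folded twice into a cone, with the threads at the tip. Clamp it shut, centre the tip in the stream and try 30 seconds. Since paper can cost signal, confirm that you can detect deliberately dyed saffron, then check that an empty cone reads clean.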